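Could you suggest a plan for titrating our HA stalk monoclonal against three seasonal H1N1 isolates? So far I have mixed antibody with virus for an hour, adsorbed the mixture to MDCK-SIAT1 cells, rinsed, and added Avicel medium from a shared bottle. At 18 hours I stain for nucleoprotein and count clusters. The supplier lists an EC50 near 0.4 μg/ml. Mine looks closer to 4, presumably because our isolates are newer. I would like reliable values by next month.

Your shared bottle of Avicel contains no antibody, so the clusters grow untreated. A cluster needs spread as well as entry, and a stalk antibody can owe most of its potency to being present during spread. Rinsing it away can raise the EC50 roughly tenfold, so don't blame the isolates yet.

Make a separate 0.5% Avicel overlay for each of eight threefold dilutions, with final antibody concentrations from 20 to about 0.009 μg/ml. Adsorb virus for an hour at 37°C, aiming for 30 to 60 foci per well in 24-well plates, then replace the inoculum with these overlays. Stain at 18 hours and count only clusters of five or more cells. Fit 100 × (1 − treated foci / untreated foci) against log concentration.

The evidence for this timing effect is narrow, so first compare antibody throughout, overlay only, and your present procedure in triplicate, extending the last to 40 μg/ml. Divide each EC50 by the value for antibody throughout. If the overlay-only ratio is one within replicate variation, you can skip the premixing.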